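A stem cell biologist would naturally assume that cells bearing both pancreatic progenitor markers will go on to make insulin. Yet cultures rich in those cells can yield very few insulin producers, possibly because their patterning has shifted towards intestine.

Someone preparing antiviral particles might trust the particle count just as readily. But batches with equal counts can differ greatly in protection, probably because some particles lack the interfering genome segment and register anyway. Both people are crediting a product with an ability that their test never demanded.

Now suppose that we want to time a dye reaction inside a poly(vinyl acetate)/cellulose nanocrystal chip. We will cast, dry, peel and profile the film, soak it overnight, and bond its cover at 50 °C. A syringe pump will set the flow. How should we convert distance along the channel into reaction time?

Time is volume divided by flow, so we need a depth. The dry profile is our marker count, and the sealed passage is our finished cell. Use the profile, and we overestimate the time and report too slow a reaction.

How large the error is must be learned from the material. These cast channels retain only about 25–50% of their depth after soaking and bonding. So press the dried film on its mold at 90 °C for an hour before demolding, which lets it hold its shape. Because pressing itself leaves the grooves somewhat shallower, calculate your times from cross-sections of bonded chips.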